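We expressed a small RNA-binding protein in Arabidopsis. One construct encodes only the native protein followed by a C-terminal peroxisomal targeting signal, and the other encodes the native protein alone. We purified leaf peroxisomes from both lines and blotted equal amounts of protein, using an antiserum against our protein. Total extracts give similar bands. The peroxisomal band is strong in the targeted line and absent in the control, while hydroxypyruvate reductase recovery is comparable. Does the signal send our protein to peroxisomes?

Start from what produces the band. If protein enters peroxisomes at rate J and is degraded or exported with rate constant k, the amount inside, P, follows dP/dt = J − kP. At steady state, P = J/k.

A faint band can therefore mean either slow entry or rapid loss. That ambiguity matters for HA-tagged proteins, which can deliver RNA efficiently yet be barely detectable in purified peroxisomes. Tag-promoted loss is a possible, unproven explanation. For such fusions, you would judge import by targeting-dependent cargo accumulation and load extra protein to see the fusion.

These constructs carry no epitope tag, so that concern does not arise, and the ordinary reading applies. A substantial P requires J to be greater than zero. Similar total bands exclude unequal expression, comparable marker recovery excludes a failed control preparation, and the empty control lane argues against cytosolic carryover.

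Keep the equal loading, confirm the pattern in biological replicates, and report that the signal directs the protein to peroxisomes. You need no cargo assay to support this conclusion.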